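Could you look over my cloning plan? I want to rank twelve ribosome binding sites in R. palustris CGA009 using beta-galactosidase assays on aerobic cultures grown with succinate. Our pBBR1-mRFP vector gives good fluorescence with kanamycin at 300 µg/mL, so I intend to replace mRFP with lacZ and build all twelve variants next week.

Build one lacZ pilot first, using gentamicin resistance and 300 µg/mL gentamicin. Success with mRFP may not transfer: with lacZ, kanamycin can leave fewer plasmids than chromosomes despite growth and measurable activity.

Quantify the marker and chromosomal dxs by standard-curve qPCR on the pilot's mid-exponential total DNA. A marker/dxs ratio below one signals poor maintenance. Also time how quickly each antibiotic arrests wild type, then plate without drug and allow ten days for recovery. Make the remaining variants once selection acts quickly and irreversibly and the pilot is maintained.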